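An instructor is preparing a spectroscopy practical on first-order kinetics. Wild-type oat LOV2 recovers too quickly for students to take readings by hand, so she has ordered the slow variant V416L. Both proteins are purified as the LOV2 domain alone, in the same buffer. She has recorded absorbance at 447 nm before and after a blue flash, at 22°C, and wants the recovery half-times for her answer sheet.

**Question 1. Does she need to screen for unwanted dark activity before using this mutant?**

No. That concern arises when LOV2 cages something, such as a recombinase. In such fusions, mutations that speed or slow recovery often damage the switch, so higher dark activity is the sensible starting expectation. Even a surviving switch may change its deactivation rate far less than the isolated domain does. The evidence is limited and differs between laboratories, so anyone building a fusion should compare it with its parent in darkness and light.

Her samples, however, contain the domain alone. There is no attached activity to leak, and flavin recovery is exactly the quantity she wants. The usual exponential analysis is right.

**Question 2. How should she obtain the half-times?**

She should blank against buffer and record the absorbance of the fully dark-adapted sample. The flash lowers the absorbance because the flavin forms an adduct with a cysteine. Taking the end of the flash as time zero, she should follow recovery for about five half-times and fit

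A(t) = A∞ − ΔA·exp(−kt).

Here A∞ is the recovered absorbance, ΔA is the initial drop, and k is the recovery rate constant. The half-time is ln(2)/k. She should repeat this about three times per protein and report the mean and spread. Dividing the mutant's half-time by the wild type's gives the slowing factor.

**Question 3. Which routine checks make the answers dependable?**

She should hold the cuvette at 22°C, because recovery depends on temperature. The measuring beam should be dim or shuttered between readings, since it can excite the flavin again. The fitted A∞ should agree with the absorbance before the flash, and the residuals should show no trend. If these checks pass, the half-times can go straight onto the answer sheet, with the buffer and temperature stated.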